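An early sign of success promises too much when a harder requirement lies ahead.

A little soap-like additive can steady the light scattering of a thawed protein solution while rescuing almost no protein. Stopping existing clumps from growing is much easier than preventing them, so soluble protein must be measured.

Similarly, malaria cysts in a mosquito's gut suggest that it will become infectious. In hot conditions, however, many infections never reach the salivary glands, possibly because the cysts are cleared or fail to burst.

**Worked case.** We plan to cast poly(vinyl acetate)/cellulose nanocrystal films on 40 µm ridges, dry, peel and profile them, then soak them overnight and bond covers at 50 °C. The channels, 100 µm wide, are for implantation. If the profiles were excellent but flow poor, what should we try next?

The profile, like the steady signal or the cyst, leaves the harder test untried. Here that test is staying open when wet and warm. Trusting the profile would send us hunting for blocked tubing, when these channels keep only 25–50% of their depth through sealing.

Press the dried film on its mold at 90 °C for one hour before demolding, and press the cover on its slab. Judge depth from bonded cross-sections. Also narrow the channels to about 50 µm: on limited animal evidence, these keep working after implantation, whereas even pressed 100 µm channels collapse.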